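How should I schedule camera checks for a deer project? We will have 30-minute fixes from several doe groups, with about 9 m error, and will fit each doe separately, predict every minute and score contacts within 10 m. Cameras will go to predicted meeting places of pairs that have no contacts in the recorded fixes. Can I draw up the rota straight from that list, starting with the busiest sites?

Separately smoothed paths, judged at a distance close to their error, can lose encounters that were actually recorded, probably because each path shifts without regard to the other. Among constant companions, those losses can outweigh the gains and pull contact rates down.

But a pair must have recorded contacts in order to lose them, and your list includes only pairs with none. Rates between group-mates may well fall elsewhere in the output, without removing a single entry from your list. Suggesting where unrecorded meetings happen is what interpolation is useful for.

So yes, go ahead. Map the predicted encounters for those pairs, group them into sites, and rank the sites by number of separate encounters. Put the cameras at the top sites first and arrange the rota around them.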